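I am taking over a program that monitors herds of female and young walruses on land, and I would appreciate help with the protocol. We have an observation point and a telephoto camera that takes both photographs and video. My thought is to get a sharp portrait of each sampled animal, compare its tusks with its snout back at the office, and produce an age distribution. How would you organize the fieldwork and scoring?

The most valuable change is to film each animal so that you can choose among many views. A sharp portrait can hide a modest tilt of the head, which often becomes evident only beside neighboring frames. The tusk's image shrinks with the cosine of its angle out of the picture plane, losing about a tenth at 25 degrees. That is enough to drop a female into a younger class.

In the field, cover all parts of the herd. Dependent young are concentrated along the shoreline, particularly after the first day ashore. Draw individuals at random from a reference frame, and aim to have 40 seconds of recording before it and 40 after.

At the office, go through the sequence for every animal, including those whose first image seems perfect. Measure at the moment when the tusk comes closest to a right angle with the viewing direction.

Use body size to recognize calves and yearlings. The other female classes are 2, 3, 4–5, 6–9, 10–15 and over 15 years. Seen from the front, they start at tusk length to snout width ratios of 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27. Seen from the side, they start at tusk length to snout depth ratios of 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13.

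When measurement is impossible, try to judge the animal as 0–2, 3–5 or 6+. Otherwise you will lose a disproportionate number of youngsters.

Frame choice may affect about one fine assignment in three, and far fewer broad ones, but the evidence is slim and unverified against known ages. Check it by scoring a subset from both the first usable and the best frames. Tabulate, by starting class, the fraction reassigned and the mean signed shift with a bootstrap interval, then merge classes that prove unstable. Some overlap will remain because tusks grow at different rates.

Should a trip yield only portraits, lead with the three broad groups and say that the ratio of 3–5-year-olds to adults is probably inflated.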